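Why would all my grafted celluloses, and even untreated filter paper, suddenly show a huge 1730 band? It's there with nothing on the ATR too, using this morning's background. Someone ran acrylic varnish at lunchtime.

There's almost certainly a film of acrylic varnish on the ATR crystal. Acrylics have a strong ester carbonyl band at about 1730 cm⁻¹, and because your background predates the varnish, it appears in every spectrum, including the empty one. You'll probably see matching bands around 1150 to 1250 cm⁻¹ too.

Check which solvents the crystal and its mount tolerate. On diamond, hold an acetone-dampened lint-free tissue on it for about 30 seconds, wipe, and repeat with fresh tissues, finishing with isopropanol. Clean the pressure tip and surrounding plate as well, since they can put varnish straight back. Zinc selenide and germanium scratch easily, so be gentle. If the film won't shift, find out the varnish's recommended remover and consult the instrument's owner rather than scraping.

Let the solvent evaporate, then scan the empty crystal against this morning's background. Only collect a new background once the band has gone, or you'll hide the contamination and may get negative peaks as it wears off.

Confirm that the filter paper looks normal, then rerun everything measured since lunch on fresh portions, as the varnish band could easily pass for successful grafting.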